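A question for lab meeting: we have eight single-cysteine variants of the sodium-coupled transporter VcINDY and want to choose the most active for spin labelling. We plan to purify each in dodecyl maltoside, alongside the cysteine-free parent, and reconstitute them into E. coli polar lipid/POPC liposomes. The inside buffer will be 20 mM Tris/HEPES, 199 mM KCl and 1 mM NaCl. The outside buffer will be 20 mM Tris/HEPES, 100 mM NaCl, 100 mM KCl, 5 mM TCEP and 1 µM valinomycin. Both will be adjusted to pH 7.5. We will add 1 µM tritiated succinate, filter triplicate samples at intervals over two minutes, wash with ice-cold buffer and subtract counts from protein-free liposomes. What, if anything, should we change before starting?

Your buffers give a hundredfold inward sodium gradient with the main salts osmotically balanced. With valinomycin, the twofold potassium gradient sets the inside near minus 18 millivolts, which modestly favours uptake and prevents charge from accumulating. At pH 7.5, succinate is mostly the dianion that VcINDY carries. The lipids, cold washes and protein-free subtraction all suit the measurement.

That leaves the ingredient added for the cysteines. TCEP is normally a harmless reductant because most proteins have no particular interest in its shape. However, it is a small molecule bearing three carboxylates, and you are offering it to a carboxylate transporter at five thousand times the succinate concentration. It would not need to be transported to interfere, since even millimolar binding could occupy a substantial share of the sites.

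TCEP is bulkier and more highly charged than succinate, so it may fit poorly, and competition is only a risk. Still, protein-free liposomes would not reveal it, and the parent would be inhibited too. Equal inhibition would cost you signal, while unequal inhibition could change the ranking. Its acidity is already handled by your pH adjustment, and its osmotic contribution is small.

Against that risk, it offers little during uptake. Cysteines kept reduced beforehand are unlikely to oxidise appreciably in two minutes. The other plausible distortion is unequal reconstitution, because a variant that incorporates well can look more active, and triplicate filters from one preparation would all share that bias.

I would leave TCEP out of the outside buffer, keeping the proteins reduced during purification and removing the reductant when you exchange the liposomes into their final buffer. Then run the assay as planned, dividing the initial rates by the amount of protein actually incorporated, measured on a gel. I am unsure whether TCEP would inhibit appreciably, but fairly confident that omitting it costs you nothing and that the assay will identify your most active variants.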